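Can a well-fed cell still be missing something? Fly cells engineered to make abundant Hedgehog protein can be. The protein matures in a reaction that consumes cholesterol, which insects cannot make, and ordinary complete medium may provide too little. Unfinished protein stays inside, and secretion looks feeble until cholesterol is added.

An isolated mouse muscle tells a similar story. Stretched in buffer containing glucose and amino acids, it signals for growth without detectably making more protein. In a complete medium it does both, possibly thanks to additional nutrients, though the decisive ingredient is unknown.

Each is supplied with fuel, yet its surroundings seem to fall short once extra work is demanded.

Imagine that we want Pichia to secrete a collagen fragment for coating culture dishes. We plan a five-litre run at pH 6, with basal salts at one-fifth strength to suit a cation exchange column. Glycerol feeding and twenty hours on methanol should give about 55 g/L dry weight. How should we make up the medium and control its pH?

Once more, a modest recipe faces a large task, and its scarcest ingredient can set the yield. Glycerol and methanol resemble the muscle's glucose, while nitrogen is the likely counterpart of cholesterol. The customary source is ammonia, added to neutralize the medium's acid. With one fifth of the acid, the reserve falls from roughly 350 to 70 mM, and a barren harvest might be blamed on the strain.

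What neither comparison predicts is the speed of the damage. Protein breakdown can start abruptly and eliminate the entire product between daily samples, probably because starving cells release proteases. So use ammonia for pH control, but first dissolve 5 to 6 g/L ammonium chloride, or 25 to 30 g for this vessel. During the pilot, measure ammonium and save supernatant every few hours. The supplement adds about 12 mS/cm of initial conductivity, so dilute or diafilter the harvest before loading the column.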